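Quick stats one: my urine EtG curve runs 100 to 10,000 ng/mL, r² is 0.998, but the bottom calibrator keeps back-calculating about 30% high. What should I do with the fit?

Refit with 1/x² weighting, assuming the fit is currently unweighted, and don't force it through zero. Absolute scatter grows with concentration, so the top calibrators control an unweighted line. A 30 ng/mL error is trivial at 10,000 but is 30% at 100, and r² barely notices it.

You can do this on the data you already have. Compare 1/x and 1/x², ideally over three or more runs, and plot percentage error against concentration. Choose the one with the smaller sum of absolute percentage errors and no obvious trend, taking 1/x if they're about equal. The usual limits are ±15%, or ±20% at the lowest calibrator, and independent QCs, including one near 300 ng/mL, should pass too.

If you're already weighting, or the error just moves to the neighbouring points, check these in order:

- The top of the curve may be flattening, which shows as an arch in the residuals and a falling response per unit concentration. This more often makes the bottom point read low, so it is quick to exclude by refitting without the 10,000 calibrator.
- Your blank urine may contain EtG from incidental alcohol exposure. Run it with and without internal standard. A peak in both points to the urine or carryover, while a peak only with internal standard points to unlabelled EtG in that solution. Change the pool or reduce the internal standard accordingly.
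- Carryover may be lifting the bottom point if it follows a high sample. A solvent blank after the top calibrator should give under 20% of the lowest calibrator's area. Improve the needle wash if it doesn't.
- The calibrator may be misprepared, especially if it alone is off. Remake it from a separate intermediate, pipetting at least 20 µL.

If 100 ng/mL still fails, raise the quantitation limit to the lowest level that passes, provided your reporting cutoff allows it. Then write the weighting into the method and use it for every batch.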